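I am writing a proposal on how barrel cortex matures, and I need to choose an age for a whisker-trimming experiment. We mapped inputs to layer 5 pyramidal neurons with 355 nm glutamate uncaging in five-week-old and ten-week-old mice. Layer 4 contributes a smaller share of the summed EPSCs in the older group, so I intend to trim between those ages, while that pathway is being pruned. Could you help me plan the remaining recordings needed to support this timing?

First establish whether the decline survives silencing of parvalbumin (PV) interneurons. Uncaging drives these cells to spike ahead of their excitatory neighbors, apparently keeping some from firing at all. Because the loss varies by layer, expressing input as a share does not cancel it. An age-related change in inhibition could therefore look like pruning. Recording at chloride reversal cannot restore absent spikes, and GABA-A antagonists provoke epileptiform activity.

1. Give PV-Cre mice Cre-dependent eNpHR3.0 virus, using the same 2–4 week interval before recording in both groups. Expression extends only 0.5–1 mm, so check coverage and labeling at each age.
2. Prepare room-temperature ACSF containing 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Clamp near −60 mV with a cesium gluconate internal.
3. Begin with 50 mW pulses of 0.3–0.8 ms, at sites 100 µm apart, in pseudorandom order every 5 seconds.
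4. Bring in full-field 593 nm light with a yellow-reflecting, UV-passing dichroic, from 7 ms before until 60 ms after each pulse. Confirm in cell-attached recordings at both ages that labeled PV cells stop spiking.
5. Collect silenced and control maps from every neuron.
6. Add up EPSCs with 3–25 ms onsets and remove the background, calculated as spontaneous rate × mean amplitude × 22 ms.
7. Verify near −5 mV that IPSCs starting at 2–10 ms shrink while later ones mostly persist. EPSC rates elevated well beyond 10 ms suggest polysynaptic recruitment.
8. Compare ages using the silenced maps, and give silenced-to-control ratios by layer. Normalize only to spike counts measured under matching light.

If the decline disappears, your timing may reflect changing inhibition. If it remains, pruning is more plausible, though unsilenced interneurons and cut axons still make these maps lower bounds. The mechanism is inferred from limited data, so run this comparison before committing to an age.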